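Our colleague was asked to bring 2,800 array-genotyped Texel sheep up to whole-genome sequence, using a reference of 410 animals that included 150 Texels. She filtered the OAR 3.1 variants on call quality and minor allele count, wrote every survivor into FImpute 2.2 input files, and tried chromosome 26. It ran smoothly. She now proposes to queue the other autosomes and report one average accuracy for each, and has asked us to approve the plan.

Sequence variants are called wherever reads differ from the assembly, whereas array markers are placed only where probes behave well. Duplicated or misassembled stretches can thus hold abundant variants and hardly any markers. One is enough to abort a chromosome in FImpute, so her pilot cannot vouch for the rest.

Before queuing, she should count both kinds of site per 1-Mb window and flag those short of markers relative to the chromosome median, particularly where variants are in surplus. She should remove chromosome 10's 70–74 Mb from reference, targets and map, renumber the indices, and declare it untested. Support for that exclusion is narrow, so she should check it against her counts. Any further abort calls for dropping that chromosome's most extreme block and retrying.

Other suspect regions, including 25–28 Mb on chromosome 20, can remain with flags. Her proposed averages would hide their errors. She should instead cross-validate in five folds, with sequenced Texels masked and withheld, and plot genotype correlations by window, treating values under about 0.7 as unreliable.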